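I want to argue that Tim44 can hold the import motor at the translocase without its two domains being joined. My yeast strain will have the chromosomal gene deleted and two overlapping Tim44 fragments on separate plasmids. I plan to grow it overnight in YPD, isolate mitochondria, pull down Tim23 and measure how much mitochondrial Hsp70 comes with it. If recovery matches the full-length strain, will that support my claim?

A hasty match could credit the fragments with work done by intact Tim44, which can reappear in this strain after one nonselective night. Survival requires only Tim44 function, so it cannot guarantee that the protein stays split. Full-length protein is undetectable in mitochondria from log-phase cells kept in selective glucose medium at 30°C. I'll copy those conditions, selecting for both plasmids at every stage. I'll also blot each preparation beside a full-length control, with antibodies recognising both fragments and the whole protein. Only preparations without the intact band will go into my pull-downs.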